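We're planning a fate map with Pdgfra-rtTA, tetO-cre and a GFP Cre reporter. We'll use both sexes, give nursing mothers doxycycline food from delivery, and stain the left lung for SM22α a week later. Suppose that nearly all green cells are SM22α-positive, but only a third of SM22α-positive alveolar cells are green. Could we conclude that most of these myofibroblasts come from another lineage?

That inference gives meaning to the cells without a label. It holds only if nearly every eligible cell was marked, since any that escaped look exactly like strangers. Heart researchers meet this when a fluorescent reporter of fibroblast activation, probably lagging behind the protein it reports, misses most activated cells early after injury. Its bright cells are mostly genuine, while its dark cells are a mixture.

Your green cells could likewise be genuine and far too few. The pups get their drug only through milk, which probably delivers too little, and feeding the mother alone reportedly labels much less efficiently. That rests on one laboratory's experience, but it means your dark myofibroblasts could be unlabelled Pdgfra descendants. A high SM22α fraction among green cells can't exclude this, since sparse labelling would give it too.

Before proposing a second source, change the induction. Weigh each pup on its day of birth and inject doxycycline intraperitoneally at 100 mg/kg, using a 30-gauge or finer needle and watching for leakage. Follow with 625 mg/kg chow for the mother until collection. Then measure what fraction of PDGFRα-positive cells are green. If it is low, check your injection technique and pilot repeat doses before interpreting the dark cells.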